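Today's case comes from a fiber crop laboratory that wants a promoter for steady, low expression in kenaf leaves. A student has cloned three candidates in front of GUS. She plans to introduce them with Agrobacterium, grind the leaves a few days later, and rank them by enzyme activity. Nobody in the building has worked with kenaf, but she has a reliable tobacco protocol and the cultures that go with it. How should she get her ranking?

An experienced eye goes straight to those cultures, because they were chosen for tobacco. In another host, the same strain may deliver so poorly that a useful promoter looks dead.

Take upland cotton cotyledons. There you should expect about ten times more activity from LBA4404 than from GV3101, and about four times more than from EHA105, so you start with LBA4404 when signal is scarce. You pay in wound-responsive transcription, and when that would confuse the answer, you settle for EHA105 with 0.01% Tween 20. These figures rest on little data, and the order can reverse between species.

Her first and most important step is therefore to compare all three strains in kenaf, for both reporter activity and wound response. She should use intron-containing GUS so that the bacteria cannot supply the signal.

Second, she prepares the suspensions. The cotton recipe is a reasonable start: an OD600 of 0.8–1.0 in half-strength MS, pH 5.8, with 3% sucrose and 165 µM acetosyringone.

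Third, she degasses briefly, adds 0.01% Tween 20, and inoculates every plant identically. Silwet L-77 at 0.03–0.05% stays in reserve, since it boosts wound transcription along with expression. These additives were tuned for EHA105, so they need confirming in her system.

Fourth, she samples strong and weak constructs on days three, four and five, choosing the day when the weak one stands clearest of background in healthy tissue.

Fifth, she assays at least three plants per construct, counting pieces of one leaf as technical replicates. She calculates 4-MU per minute per milligram of protein and subtracts the promoterless control in the matching strain.

Finally, she measures stress by qRT-PCR, using validated kenaf counterparts of cotton's wound marker GhWRKY40 and reference GhUBQ7. Induction is 2^(−ΔΔCt), where ΔCt is marker minus reference and ΔΔCt is inoculated minus untreated. She then ranks all candidates in one strain, rechecking any with defense motifs under gentler conditions.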